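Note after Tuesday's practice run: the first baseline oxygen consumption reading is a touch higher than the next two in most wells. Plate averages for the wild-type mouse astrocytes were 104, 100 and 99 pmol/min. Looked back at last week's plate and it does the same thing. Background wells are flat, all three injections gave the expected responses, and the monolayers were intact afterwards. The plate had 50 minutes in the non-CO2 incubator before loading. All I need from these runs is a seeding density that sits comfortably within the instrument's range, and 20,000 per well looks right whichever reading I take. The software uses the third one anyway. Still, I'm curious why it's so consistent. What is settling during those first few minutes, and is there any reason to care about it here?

Most likely it's temperature and oxygen equilibration. The plate cools slightly during loading, the sensors are temperature sensitive, and the first mixing cycles stir medium that has sat still for 50 minutes. The cells may also respond briefly to that mixing, which would fit the flat background wells. Every plate gets the same handling, hence the consistency.

There's no reason to care here. The first reading is only about 5% high, the next two agree within 1%, and the software uses the settled one. If a future baseline is still falling at the third reading, you can add a cycle or two before the first injection. Go with 20,000 per well and keep the protocol as it is.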